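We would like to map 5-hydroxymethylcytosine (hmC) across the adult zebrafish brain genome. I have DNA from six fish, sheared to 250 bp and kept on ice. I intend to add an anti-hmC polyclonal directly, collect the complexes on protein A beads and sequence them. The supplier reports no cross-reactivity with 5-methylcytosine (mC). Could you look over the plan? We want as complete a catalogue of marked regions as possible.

Denature the DNA before adding antibody. In your intact fragments, each CpG hmC faces C, mC or another hmC. An antibody can bind hmC/mC and hmC/hmC well while nearly ignoring hmC/C, so regions rich in hmC/C would probably be underrepresented. Extra antibody may not recover them. The supplier's claim only addresses mC alone, leaving open whether mC assists recognition across the helix.

1. Ligate adapters first if your library kit needs duplex DNA, but do not amplify yet.
2. Heat at 95°C for 10 minutes and chill immediately on ice.
3. Reserve some input, then immunoprecipitate alongside an IgG control.
4. Call enriched regions against those controls.

You lose information about each hmC's partner, which your catalogue does not need.

The bias is known from just one polyclonal on short synthetic DNA. If you must keep the fragments double-stranded, first titrate your lot in gel shifts against otherwise identical hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C duplexes. Compare shifted/(shifted + free), especially for the first two. Much weaker hmC/C binding rules out native capture for a complete survey.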